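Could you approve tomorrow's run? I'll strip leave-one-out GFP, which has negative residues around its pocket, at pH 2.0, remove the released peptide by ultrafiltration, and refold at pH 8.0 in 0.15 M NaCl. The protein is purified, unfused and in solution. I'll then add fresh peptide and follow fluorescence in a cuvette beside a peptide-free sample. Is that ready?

Exposing a charged patch in modest salt makes me look for a nearby surface, since many feeble attractions can compete with a specific one. Beads bearing lead-binding DNA, for instance, catch unwanted metals in dilute buffer.

When this sensor is built into positive Ubx fibers, its empty pocket apparently sticks to the scaffold. Restoring the response takes 1.0–1.25 M NaCl during stripping and refolding.

That requires a positive scaffold beside the pocket, and your dissolved, unfused protein has none. There is no Ubx attraction for extra salt to screen. Go ahead with 0.15 M NaCl, and read the response against your peptide-free sample as planned.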